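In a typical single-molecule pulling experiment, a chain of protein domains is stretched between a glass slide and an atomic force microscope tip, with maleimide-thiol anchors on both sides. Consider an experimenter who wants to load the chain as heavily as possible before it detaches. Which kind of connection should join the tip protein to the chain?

Choose a strong reversible handle. Although a covalent connection sounds stronger, bench experience on these anchors is that SpyTag/SpyCatcher pickup gives a lower maximum force than reversible Fgβ/SdrG, which exceeds 2 nN. The shortfall has no dependable size. The two setups also use different polyproteins and tip proteins, so weak, unhydrolyzed anchors are only one possible explanation. This experience comes from GB1 and Cpe0147 C1 chains, and other proteins, handles or surfaces need checking. For nanonewton work, attach the reversible handle and take the working force range from a pilot run.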